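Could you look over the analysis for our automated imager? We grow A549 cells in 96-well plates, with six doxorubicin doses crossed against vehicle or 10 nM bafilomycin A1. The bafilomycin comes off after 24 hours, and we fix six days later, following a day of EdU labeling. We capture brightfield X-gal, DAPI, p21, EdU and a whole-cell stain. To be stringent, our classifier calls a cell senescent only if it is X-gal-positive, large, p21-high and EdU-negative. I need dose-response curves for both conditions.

Run as written, your classifier could flatten the bafilomycin curve even if every senescent cell survived. X-gal reports a lysosomal enzyme whose staining can stay nearly extinguished for a week after this inhibitor is removed. Because you require all four criteria, that channel overrules the other three.

1. Remove X-gal from the rule and export it separately. This change matters most.
2. Set area and p21 cutoffs at the 95th percentile of untreated wells. Count cells that exceed both and lack EdU.
3. Sum DAPI intensity per cell, locate 2C in untreated wells, and apply one gate above 4C throughout. Check that segmentation neither splits giant cells nor merges neighbors. Treat ploidy as supporting evidence, since it misses arrest at 2C or 4C.
4. Plot both fractions and numbers per well, because delayed diploid regrowth can raise a fraction by itself.

The interference is known mainly from one colon line, so validate the revised rule against X-gal in your doxorubicin-only wells. If they agree there and only X-gal collapses after bafilomycin, suspect the stain.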